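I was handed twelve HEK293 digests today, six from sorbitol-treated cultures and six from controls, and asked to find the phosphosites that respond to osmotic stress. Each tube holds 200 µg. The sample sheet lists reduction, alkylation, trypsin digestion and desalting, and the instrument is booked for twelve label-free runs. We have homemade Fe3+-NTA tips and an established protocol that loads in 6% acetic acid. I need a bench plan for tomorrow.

My first question is whether these peptides resemble those our protocol was built for. If they had been tagged with TMT before enrichment, I would worry about phosphopeptides escaping in 6% acetic acid, and I would drop to 0.5% and measure recovery afresh. But these are label-free samples, so that cause of loss is absent. I will use the established protocol and input.

1. I will randomize the processing order, mixing treated and control tubes so that handling drift cannot imitate a sorbitol response.

2. I will prepare twelve tips from one resin batch, charge them with iron and equilibrate them in our usual loading buffer. Matching the tips matters because every sample is enriched separately.

3. I will dissolve each digest in that 6% acetic acid buffer, spin out any particles, and load equal amounts at the same speed.

4. I will apply our normal washes to remove unphosphorylated peptides, keeping volumes and timing constant.

5. I will elute as the protocol specifies, desalt promptly and dry the eluates. Just before analysis, I will redissolve them in equal volumes.

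6. I will inject them in random order, with our routine quality control sample at intervals to reveal instrument drift.

7. I will compare phosphopeptide counts, specificity and total signal with our normal range. If one sample stands out, I will check its tip and injection before interpreting it.

8. I will keep confidently localized sites, normalize their log intensities, inspect missing values, and test treated against control with correction for multiple testing.

Nothing here calls for a buffer comparison or extra starting material. Our past recoveries came from unlabeled digests like these, so I can plan around them and begin in the morning.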